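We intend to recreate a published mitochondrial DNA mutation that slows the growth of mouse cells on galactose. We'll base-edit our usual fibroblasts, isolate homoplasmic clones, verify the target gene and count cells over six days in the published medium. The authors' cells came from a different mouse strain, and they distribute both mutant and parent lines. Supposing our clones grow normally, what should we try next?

I would start with what you hadn't copied. Your clones would share one altered position with the published cells, while everything around it came from another source. When a defect arises from a combination of variants, reproducing the named one isn't enough. The other can go unreported because cells carrying it alone are perfectly well.

Your fibroblasts might lack such a variant in another mitochondrial gene. If so, further clones would all grow equally well, and you might dismiss a real effect.

There is a firm precedent in flies. CoI T300I is lethal at 29 °C alongside CoIII leucine 109, yet essentially harmless alongside the proline common in laboratory stocks. Nobody knows how widespread such pairs are, and I wouldn't assume that the same residue matters in your cells. Nuclear differences could also be responsible.

So compare the entire mitochondrial coding region of your fibroblasts with that of the authors' lines, preferably before editing. If they match, look to other explanations. If they differ, remake the mutation in the authors' parent line, keeping unedited cells as controls. To separate mitochondrial from nuclear effects, transfer each mutant and parental mitochondrial genome into one recipient line lacking its own. If a mitochondrial partner is responsible, only the mutation on the original haplotype should slow growth, and that is the haplotype to build on.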